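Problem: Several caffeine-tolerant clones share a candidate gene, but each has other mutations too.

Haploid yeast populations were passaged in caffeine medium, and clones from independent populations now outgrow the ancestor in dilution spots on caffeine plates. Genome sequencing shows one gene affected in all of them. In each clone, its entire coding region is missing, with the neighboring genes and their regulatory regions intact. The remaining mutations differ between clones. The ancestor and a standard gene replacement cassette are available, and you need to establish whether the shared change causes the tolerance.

Remedy: Delete the gene in the ancestor and test the resulting strain.

A knockout can mislead when it stands in for lost start codons, early stops, frameshifts or missense changes. Those leave most of the coding sequence in place, possibly with residual or altered activity, and a deletion can even have the opposite phenotype. Such alleles need to be rebuilt exactly. Here the evolved clones have already lost the entire coding region. Nothing remains to make a partial protein, so complete loss is the hypothesis and the ordinary knockout tests it directly.

1. Replace the coding region in the unevolved ancestor, leaving the neighboring genes and their regulatory regions undisturbed. Confirm both junctions and the absence of the coding sequence by PCR. Keep several independent transformants.
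2. Prepare a wild-type control carrying the same marker, so that a marker effect is not mistaken for tolerance.
3. Adjust the ancestor, marked control, knockouts and evolved clones to equal density. Spot tenfold dilutions side by side on the exact caffeine medium used for selection and on medium without caffeine. The second plate reveals general growth differences.
4. If the knockouts match the evolved clones, conclude that losing the gene is sufficient for the tolerance.
5. For an independent check, backcross an evolved clone and dissect tetrads. Two tolerant spores per tetrad indicate one locus. Sequence separate pools of about twenty tolerant and twenty sensitive spore clones. If the deletion is causal, its frequency should approach 100% in the first pool and 0% in the second, as will that of tightly linked variants. Unlinked passengers should stay near 50%.
6. Spot the heterozygous diploid beside a wild-type diploid to see whether tolerance is recessive.

If the knockout gives only part of the tolerance, use the cross to identify which other mutations contribute.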